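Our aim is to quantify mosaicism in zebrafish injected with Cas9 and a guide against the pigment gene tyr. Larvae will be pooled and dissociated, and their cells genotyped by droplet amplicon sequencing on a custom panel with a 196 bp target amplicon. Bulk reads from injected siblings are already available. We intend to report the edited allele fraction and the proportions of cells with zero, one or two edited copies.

Most analysts would tally the genotype calls and attribute every unedited allele to mosaicism. That tally could exaggerate the unedited tissue. Short droplet amplicons can under-represent deletions of more than about 40 bp, including those that spare both primers, and cuts near microhomologies can produce many such deletions.

We will therefore first sort the bulk edits by length. Products below approximately 170 bp will be considered doubtful, which here includes every deletion over 40 bp. Pending validation, the anticipated readout will equal total bulk editing minus the frequency of those long deletions among all reads. If these were 85% and 30%, we would size the collection for 55% reported editing.

Next, one cell suspension will be divided between bulk and droplet sequencing, and the two indel-length distributions compared. This check is necessary because support for the effect is narrow and may not extend to this locus. If only long deletions are depleted, we will examine junction reads, depth per cell and uncalled cells, and label the copy proportions provisional. If they are recovered, no discount will apply.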